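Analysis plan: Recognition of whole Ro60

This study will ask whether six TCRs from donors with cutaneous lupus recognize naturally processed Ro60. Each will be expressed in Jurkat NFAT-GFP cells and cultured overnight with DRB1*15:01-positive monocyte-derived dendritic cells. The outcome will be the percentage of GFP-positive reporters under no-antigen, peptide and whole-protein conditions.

Failure to exceed the no-antigen value will not by itself exclude a peptide-confirmed TCR, since unloaded dendritic cells can strongly stimulate a Ro60 reporter. Same-donor monocytes and PBMCs will therefore be assayed concurrently, with Ro60 supplied as immune complexes.

Dendritic cells will provide the primary comparison wherever their baseline is low. High baselines blocked by anti-HLA-DR will be recorded as HLA-DR-dependent, with no ligand assigned, and analysis will move to a quiet presenter. Processing will require a blockable increase over controls. If no presenter is quiet, we will defer classification and test another matched donor.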